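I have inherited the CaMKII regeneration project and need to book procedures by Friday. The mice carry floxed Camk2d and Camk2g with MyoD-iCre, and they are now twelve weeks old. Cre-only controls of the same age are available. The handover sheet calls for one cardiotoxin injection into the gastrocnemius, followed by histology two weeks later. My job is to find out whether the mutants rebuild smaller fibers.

Could these cells still contain kinase when I injure the muscle? That would worry me with tamoxifen-induced deletion in resting satellite cells, where previously made CaMKII seems able to linger for months. In that case I would injure once to deplete it, let the muscle recover, verify the loss, and score a second injury.

My driver is MyoD-iCre, though. It acts in embryonic muscle progenitors, so deletion preceded the many divisions that built these fibers and their satellite cells. There is no adult store of protein to clear, and one injury will do.

I'll validate the line with the usual western blot, inject both groups identically, and harvest on day 14. I'll size centrally nucleated fibers across whole sections under coded labels and treat each mouse as one observation. The uninjured legs will show whether mutant fibers were smaller to begin with. Any conclusion will apply to lifelong loss throughout the muscle lineage. I can book the procedures as written.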